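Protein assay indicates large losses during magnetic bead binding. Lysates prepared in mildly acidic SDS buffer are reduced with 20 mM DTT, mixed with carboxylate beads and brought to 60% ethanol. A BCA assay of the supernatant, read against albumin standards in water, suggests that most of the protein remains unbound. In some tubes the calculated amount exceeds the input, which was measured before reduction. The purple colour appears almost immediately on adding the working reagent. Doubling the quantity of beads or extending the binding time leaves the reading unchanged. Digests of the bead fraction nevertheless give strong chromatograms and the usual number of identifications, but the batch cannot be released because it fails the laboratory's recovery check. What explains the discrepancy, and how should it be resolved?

The apparent loss is almost certainly DTT interference. BCA measures the reduction of copper, which DTT brings about directly, and roughly 8 mM remains after adding ethanol, well above the assay's tolerance of about 1 mM. This explains the instant colour, the values above input and the lack of response to more beads. The input escaped because it was measured before reduction.

To confirm it, take protein-free buffer through the same reduction and binding steps and assay its supernatant, alongside a second blank without DTT. Only the first should turn strongly purple. Do not simply subtract this background, because it is large and changes as DTT oxidises.

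For a valid recovery figure, dry portions of the retained supernatants and run them on SDS-PAGE beside equivalents of 100%, 20%, 10% and 5% of the input. If the check requires a numerical assay, evaporate the ethanol and use one that tolerates both SDS and reductant, such as RC DC or reducing agent compatible BCA, within its stated limits. Use matched standards and an albumin spike to show that unbound protein would be detected. If the supernatants are gone, measure peptide yield in the digests.

Record the original result as invalid through reagent interference, release the batch once the replacement measurement passes, and amend the procedure. Nothing here suggests that the samples need preparing again. Nor should the pH need raising, since ethanol drives protein onto the beads efficiently from SDS buffer at around pH 6.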